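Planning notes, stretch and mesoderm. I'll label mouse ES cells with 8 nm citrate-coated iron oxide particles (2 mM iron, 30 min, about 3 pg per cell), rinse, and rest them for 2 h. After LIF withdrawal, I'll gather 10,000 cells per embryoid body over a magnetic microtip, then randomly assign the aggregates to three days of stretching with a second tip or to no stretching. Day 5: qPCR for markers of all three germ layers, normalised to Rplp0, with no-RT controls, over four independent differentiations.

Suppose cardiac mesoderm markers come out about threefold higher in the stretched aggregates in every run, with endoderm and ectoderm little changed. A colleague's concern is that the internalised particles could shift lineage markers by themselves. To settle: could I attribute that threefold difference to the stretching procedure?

I'll trace the iron first. It binds the cells, the free excess is rinsed away, and about 3 pg per cell ends up in endosomes and lysosomes. Division dilutes it, and some dissolves and passes into ferritin or the labile iron pool, where it could plausibly influence differentiation. But labelling and magnetic gathering both precede randomisation, so the two arms start with the same load and history. To produce a threefold difference by itself, the iron would have to be retained or processed very differently between arms in every run. A second magnet adds no iron and has no evident way to dissolve it much faster. Particles could shift the shared baseline, or modify how cells respond to stretching, but the difference would still be caused by the assigned treatment.

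Next I follow the transcripts from aggregate to RNA, cDNA and ratio. Could stretching alter recovery or lower Rplp0? General losses are normalised away, and any iron carried into the extraction is common to both arms. A threefold fall in Rplp0 would raise endoderm and ectoderm markers too, and those barely move.

So yes, I could attribute the threefold rise in cardiac mesoderm markers to the stretching procedure, meaning the application of the second tip and its pull, in these labelled aggregates. Comparing labelled and unlabelled aggregates made without magnets would answer my colleague's separate question about baseline differentiation, but this conclusion doesn't depend on it.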